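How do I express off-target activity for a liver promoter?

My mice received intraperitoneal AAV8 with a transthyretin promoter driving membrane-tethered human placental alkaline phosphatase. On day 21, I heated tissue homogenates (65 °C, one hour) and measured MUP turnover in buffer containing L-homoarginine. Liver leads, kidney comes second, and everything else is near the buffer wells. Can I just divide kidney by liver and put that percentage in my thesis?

That percentage would probably blame your promoter for the kidney's own enzyme activity. Renal phosphatase can stay high despite heating and L-homoarginine, and buffer wells cannot show it. Reports are sparse, so check directly by running kidneys from several vehicle-injected mice beside yours. Calculate the treated-minus-vehicle difference with a confidence interval, and believe an excess only if reporter staining or mRNA backs it up. If controls are just as high and sections are negative, drop kidney from the comparison as background and say so. Lacking those checks, your thesis should leave renal expression open.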